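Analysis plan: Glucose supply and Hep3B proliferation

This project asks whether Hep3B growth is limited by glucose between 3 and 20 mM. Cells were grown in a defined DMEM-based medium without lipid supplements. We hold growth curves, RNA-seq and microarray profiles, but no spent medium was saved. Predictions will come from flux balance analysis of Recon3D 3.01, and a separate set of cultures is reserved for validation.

The essential preparation is to give Rtotal, Rtotal2 and Rtotal3 a synthesis route. Without these generic acyl groups, lysophosphatidic acid and the phospholipids derived from it are blocked, so no amount of glucose permits growth. The default model escapes only by drawing triglyceride from a sink, which adds carbon and energy our cultures never had.

1. We will close all sinks and demands, allow uptake of medium components and oxygen only, and preserve the secretion bounds.
2. We will insert stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA in the cytosol. If fatty acid measurements become available, they will replace the assumed equal coefficients, which must still total four to balance CoA.
3. We will also insert Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
4. Each donor will be tested through a temporary demand, since the pool needs all four. The octadecadienoyl isomer needs particular attention because human cells do not make linoleate.
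5. We will confirm production of phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and biomass. With every uptake closed, ATP and carbon production must be zero.
6. Uptake ceilings will come from concentration divided by culture time, scaled by medium volume per cell dry mass. These can overstate glucose dependence, so we will add expression limits.
7. Because one zero expression value can abolish growth, zeros will be replaced by (gene's array intensity ÷ array median) × RNA-seq median. Unmatched genes will receive the highest observed value.
8. Reaction scores will sum isoenzymes and take the minimum across subunits. Each allowed direction will be capped at α × score, and reactions without genes will keep their bounds.
9. Starting where α limits nothing, we will reduce it until predicted growth follows the measured pattern across media.

The last step is a fit, so it will be judged against the reserved cultures. Experimental support for this approach is thin and comes from cells grown with serum, and lipid fluxes will be reported as unvalidated.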